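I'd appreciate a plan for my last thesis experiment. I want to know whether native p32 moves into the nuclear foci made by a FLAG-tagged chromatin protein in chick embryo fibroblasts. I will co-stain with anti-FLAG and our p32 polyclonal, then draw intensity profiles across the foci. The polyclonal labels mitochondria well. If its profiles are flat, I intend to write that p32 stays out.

Test that polyclonal inside the foci first. One p32 antibody stains overexpressed fusion protein elsewhere but misses its nuclear puncta, and FLAG staining cannot vouch for yours.

Co-express your chromatin protein with chicken p32 residues 76–278 carrying N-terminal GFP. Keep the antibody and protocol unchanged, with secondaries distinct from GFP. Confirm cytoplasmic or diffuse fusion staining, then draw profiles through GFP-containing FLAG foci. Matching GFP and anti-p32 peaks let you report flat endogenous profiles as "no detectable enrichment". With GFP peaks alone, or no GFP in the foci, write "recruitment undetermined".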